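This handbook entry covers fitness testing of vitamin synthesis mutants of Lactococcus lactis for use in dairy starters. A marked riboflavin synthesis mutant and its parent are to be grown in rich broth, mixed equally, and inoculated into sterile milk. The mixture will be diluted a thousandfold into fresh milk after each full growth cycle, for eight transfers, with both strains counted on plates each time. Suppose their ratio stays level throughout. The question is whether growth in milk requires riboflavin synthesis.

A level ratio arises when both strains multiply by the same factor in each cycle. Regrowth after a thousandfold dilution takes about ten doublings, so eight transfers represent about eighty generations.

1. **Start from ordinary broth cultures.** Preculture can mislead when normal growth lasts only a few doublings, as it does with Listeria menaquinone mutants in macrophages. Such short assays call for cofactor-limited cells and an add-back control. Eighty generations dilute any starting store to nothing, so those extra cultures are unnecessary here.

2. **Count both strains at the beginning and end of each cycle.** Adding up log2(final count / starting count) across cycles gives the number of generations to report.

3. **Plot the log of the mutant-to-parent ratio against generations.** The slope measures any fitness difference, and a flat line through the late transfers reflects growth supported by the milk culture itself.

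4. **Accept a flat line at face value.** The original broth cannot account for it. Record that the mutant does not need to make its own riboflavin under these conditions.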